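A hasty reader of liver MRI results might blame every change in the liver-to-muscle signal ratio on liver iron. Yet muscle, included to cancel scanner scaling, can make estimates less precise on a stable scanner, possibly because its own signal is weak and variable. A normalised number carries the behaviour of both its ingredients.

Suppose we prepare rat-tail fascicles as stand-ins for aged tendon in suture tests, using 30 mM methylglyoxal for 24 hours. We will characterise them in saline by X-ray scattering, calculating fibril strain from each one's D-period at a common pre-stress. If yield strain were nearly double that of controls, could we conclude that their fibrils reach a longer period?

This number also has two ingredients, and either can change it. The yield period corresponds to liver, and the starting period, D₀, to muscle. Here, though, the trouble is bias, so averaging won't help. Methylglyoxal at this dose shortens D₀ by nearly 2 nm, while native fibrils extend only about 2.4 nm to yield. Strain could almost double with no change in the period reached, so the conclusion would be unsupported. Characterise the material this way:

1. Compare D₀ between groups before normalising.
2. If it differs, plot stress against absolute D and compare D at yield, defined by a 0.2% tissue strain offset.
3. Report stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm.
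4. Give percentage strain as a secondary result.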